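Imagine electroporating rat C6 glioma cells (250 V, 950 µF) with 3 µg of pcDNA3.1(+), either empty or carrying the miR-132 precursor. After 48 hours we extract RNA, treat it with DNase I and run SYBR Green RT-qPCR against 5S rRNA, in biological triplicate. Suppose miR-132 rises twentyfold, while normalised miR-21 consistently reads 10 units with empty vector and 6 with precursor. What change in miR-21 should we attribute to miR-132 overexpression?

Relative RT-qPCR assumes that the target is copied specifically and that the reference stays constant between conditions. Mature microRNAs are too short for ordinary mRNA primer designs, but a standard stem-loop or tailing assay handles that, and nothing about rat C6 cells undermines it. Both miR-21 and 5S are small RNAs, and any constant difference in their recovery cancels in the ratio.

Electroporation and plasmid DNA can stress cells and shift microRNA levels. However, both groups receive the same pulse, backbone and DNA mass, so those effects are already in the baseline of 10 units. To create the difference, they would have to act substantially differently in the two groups, which a small precursor insert gives little reason to expect. Untreated cells would show the effect of the procedure, but the empty vector is the right comparator here.

A change in the reference would require 5S to rise about 1.7-fold, which is unlikely for such an abundant, stable RNA. Competition for microRNA processing or Argonaute is possible with heavy overexpression, but it would require miR-132 to occupy a large share of that machinery. A twentyfold rise from a typically modest level in glioma cells does not by itself suggest this, and measuring an unrelated microRNA would check it.

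The change attributable to miR-132 overexpression is therefore a fall of 4 units, or 40%, to 0.6 times the empty-vector level, equivalent to about 0.74 cycles. This is the culture average at 48 hours and does not imply that miR-132 acts directly on miR-21.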